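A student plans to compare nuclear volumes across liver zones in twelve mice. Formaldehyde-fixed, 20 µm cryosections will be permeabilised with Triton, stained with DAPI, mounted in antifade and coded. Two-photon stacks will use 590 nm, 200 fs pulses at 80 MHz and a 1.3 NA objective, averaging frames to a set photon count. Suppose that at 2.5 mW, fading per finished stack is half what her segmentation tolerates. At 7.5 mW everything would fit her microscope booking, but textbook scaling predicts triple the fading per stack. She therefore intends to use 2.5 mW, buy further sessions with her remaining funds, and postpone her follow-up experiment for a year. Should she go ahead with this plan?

The postponement rests on one extrapolation, so it is worth checking its basis. Two-photon signal rises with power squared. If bleaching rises with power cubed, tripling the power gives 27 times the bleaching rate for a ninth of the time, hence triple the fading per stack. That would be one and a half times her tolerance.

Cubic scaling, however, assumes that an excited molecule has a small chance of absorbing a further, damaging photon, so that this chance grows in proportion to power. At 2.5 mW, each pulse carries about 30 pJ, which this objective concentrates to roughly 10¹⁷ photons per square centimetre. If excited DAPI absorbs at 590 nm with a cross-section of around 10⁻¹⁷ square centimetres, a rough but plausible assumption, that further step is already approaching saturation. Bleaching would then scale nearer to power squared, like the signal, and fading at a fixed photon count could rise much less than threefold. She only needs it to stay below double.

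Things could go the other way if additional damage pathways appear at higher power. Saturation of the initial two-photon excitation could also blur nuclear boundaries, although DAPI's modest two-photon absorption makes that less likely. Heating should be minor at these powers in thin, fixed sections, and there is no living tissue to protect. Her single measurement at 2.5 mW cannot tell her which bleaching regime applies.

She should not commit the money or the year yet. I would first use a little of her existing booking to image matched fresh fields at 2.5 and 7.5 mW to the same photon count, comparing fading and segmented volumes. If 7.5 mW stays within tolerance, she can use it throughout and keep her follow-up. I am unsure whether it will pass, but confident that the prediction is too uncertain to justify the delay untested.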